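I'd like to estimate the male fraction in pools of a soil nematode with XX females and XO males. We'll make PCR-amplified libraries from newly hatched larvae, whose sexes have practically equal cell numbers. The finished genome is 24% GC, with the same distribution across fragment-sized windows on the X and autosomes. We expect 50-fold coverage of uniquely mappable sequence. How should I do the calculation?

People usually fear that one sex will contribute far more DNA, but your equal cell numbers answer that. What caught my eye was measuring abundance after amplification, since sequences that copy badly come out looking rarer than they are.

In *Strongyloides ratti*, XX larvae can show X depth at about 68% of autosomal depth, enough to make pure females look mostly male. The probable cause is an X about two points lower in GC. Laboratories' findings vary, so such genomes call for checking a female baseline first.

For GC bias to shift the ratio, though, the chromosomes must differ in composition. Yours have matching distributions, so difficult fragments cost both the same proportion of coverage. Use the standard calculation: divide mean X depth by mean autosomal depth over your uniquely mappable sequence to obtain R, and report 2(1 − R).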